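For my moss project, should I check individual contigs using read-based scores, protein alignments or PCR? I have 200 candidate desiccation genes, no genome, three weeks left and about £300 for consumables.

Use protein alignments as your main check on all 200, read evidence to resolve the doubtful ones, and PCR for the ten or so that your conclusions depend on. The first two are free, whereas primers alone for 200 genes would cost several times your budget.

In the first few days, run BLASTX or DIAMOND in sensitive mode against Physcomitrium patens and Ceratodon purpureus proteins plus Swiss-Prot, with an E-value cutoff of 1e-5, and predict ORFs with TransDecoder. One intact ORF covering at least 80% of a homologue is reassuring. Flag frameshifts and contigs whose halves hit unrelated proteins. Search nr as well, since moss samples often carry fungi, algae and bacteria. Don't reject contigs just for lacking a hit, because LEA and other desiccation proteins are often repetitive or poorly conserved. Retry those with low-complexity filtering off.

Meanwhile, map the reads to the whole assembly with Bowtie2, so that reads from related genes aren't forced onto your candidates. Inspect flagged, unmatched and priority contigs in IGV for abrupt coverage changes and joins that no reads or pairs span. TransRate can help prioritise if you have paired reads, but low expression and shared isoforms also depress its scores.

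Order primers by the end of week one. At roughly £10 per pair and £5 per Sanger read, ten targets sequenced both ways leave about £100 for reagents, though check local prices. Amplify 500 to 900 bases across the least certain join, using cDNA from the condition with highest expression, a known good gene and a no-RT control. Keep week three for repeats and writing.

If you have no cDNA or reverse transcriptase, that could consume most of the money. In that case, reassemble with rnaSPAdes and treat recovery of the same structure as supporting evidence.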